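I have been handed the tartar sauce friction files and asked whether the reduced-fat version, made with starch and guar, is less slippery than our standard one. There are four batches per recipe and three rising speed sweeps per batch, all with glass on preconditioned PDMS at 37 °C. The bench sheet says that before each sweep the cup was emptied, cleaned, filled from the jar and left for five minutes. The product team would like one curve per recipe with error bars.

Can I average the three sweeps? That depends on what the sauce had been through when each began. When several sweeps run on one loading, shear and warmth progressively change the emulsion, and a starch- and gum-thickened product can lose more friction than a full-fat one. I would then have to keep the first sweep and average only matching sweep numbers across loadings.

Here, though, the cup was refilled every time. Each curve comes from fresh sauce with the same five minutes of warming, so all three are first sweeps and are proper repeat measurements. The pins were already conditioned, which leaves me no reason to drop the earliest file either.

I will take the ordinary average. At each speed, the batch mean is the sum of its three friction coefficients divided by three. I will then calculate the mean and standard deviation of the four batch means for each recipe, since the question concerns recipes. Both curves go on one plot against log speed, with the slow end included, and the team gets the figure it requested.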